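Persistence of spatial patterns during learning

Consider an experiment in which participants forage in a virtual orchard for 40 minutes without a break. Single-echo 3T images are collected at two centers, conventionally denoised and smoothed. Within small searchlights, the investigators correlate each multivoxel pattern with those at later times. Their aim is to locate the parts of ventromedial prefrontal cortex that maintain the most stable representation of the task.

Taken at face value, the result may label a lingering artifact as a stable representation. Noise is commonly expected to scramble successive patterns, but near the sinuses it can vary slowly enough to make them resemble one another. Pooling voxels offers no assurance against this.

The remedy is adjustment followed by replication. For every searchlight, take the median temporal signal-to-noise ratio (tSNR), defined for a voxel as its pre-denoising mean divided by its standard deviation. Describe pattern similarity over about 100 seconds of lag with a·exp(−bt) + c. Persistence is ln[a/(0.1 − c)]/b, which requires c below 0.1. Thresholds other than 0.1 should also be tried. Regress persistence on tSNR at each center, and correlate the residuals between centers.

Interpretation should rest on the structure that survives both operations, although anatomically fixed artifacts may survive too. Absolute durations transfer poorly between scanners.

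Support for the effect is uneven across laboratories. Readers should plot persistence against tSNR and vary their preprocessing, since stronger filtering might weaken the relationship and unsmoothed, high-resolution data might reverse it.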